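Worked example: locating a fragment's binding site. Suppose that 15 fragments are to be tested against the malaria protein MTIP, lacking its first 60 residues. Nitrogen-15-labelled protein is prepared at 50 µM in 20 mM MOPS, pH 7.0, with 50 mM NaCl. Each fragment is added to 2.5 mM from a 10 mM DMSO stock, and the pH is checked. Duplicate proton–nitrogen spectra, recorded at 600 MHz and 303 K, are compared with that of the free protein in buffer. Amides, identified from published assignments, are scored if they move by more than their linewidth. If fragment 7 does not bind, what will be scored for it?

An amide peak reports its local electronic environment, so it responds to hydrogen bonding, solvation and conformation as well as to a bound ligand. It helps to ask what else enters the tube with fragment 7. Reaching 2.5 mM from a 10 mM stock is a fourfold dilution, which makes the sample 25% DMSO by volume. Your reference is protein in buffer with no DMSO.

To be scored, a peak need only move by its linewidth, roughly 20 Hz for a protein of this size, or about 0.03 ppm in the proton dimension at 600 MHz. A few percent DMSO can bring sensitive amides near that threshold, and 25% should push many well beyond it. DMSO changes the solvation of exposed amides, can occupy hydrophobic pockets, and may loosen the fold at this level. The shifts could even cluster in MTIP's myosin-tail groove and look like a convincing site. Re-referencing would remove a uniform offset but leave the residue-specific changes, and duplicates would simply reproduce them.

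A pH change could also move peaks, since 2.5 mM of an acidic or basic fragment is appreciable against 20 mM MOPS. You check for that, however, so it should be minor beside the solvent effect, although electrode readings are somewhat offset in this mixture.

If fragment 7 does not bind, you will still score many amides, in much the same pattern as for every other nonbinder, and some peaks may move too far to assign confidently. Record protein with 25% DMSO alone, at matched protein concentration and pH, to see that pattern and check the fold. Better still, use stocks of 100 to 250 mM where solubility allows, giving 2.5 to 1% DMSO, and put the same amount in the reference. Against that reference, a nonbinder should score essentially nothing, and true hits can be confirmed by titration at constant DMSO.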